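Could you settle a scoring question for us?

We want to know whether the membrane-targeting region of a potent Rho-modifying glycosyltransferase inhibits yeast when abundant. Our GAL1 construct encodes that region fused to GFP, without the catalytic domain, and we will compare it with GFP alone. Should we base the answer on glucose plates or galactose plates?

This resembles experiments in which a supposedly disabled protein still works at high dose. A plant receptor redesigned for a new chemical, for example, still responds to plenty of its old hormone, probably through retained affinity. With your enzyme family, leak probably explains why wild type can inhibit on glucose, and leftover catalysis may explain why point mutants inhibit on galactose.

Both explanations need an active site, and neither of your constructs encodes one. However much protein you induce, there is no sugar transfer to magnify.

Use galactose, which supplies the abundance you are asking about. Spot fivefold dilutions from an OD600 of 1.0, with glucose as the usual loading control, and incubate for three to five days at 30°C. Poorer growth than GFP alone on galactose indicates a noncatalytic effect of the fusion.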